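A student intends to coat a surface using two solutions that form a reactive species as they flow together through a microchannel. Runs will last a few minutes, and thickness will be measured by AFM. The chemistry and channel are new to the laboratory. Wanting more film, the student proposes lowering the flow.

Must slower flow give more film?

No. Short nitrobenzenediazonium/iodide runs on graphite give a monolayer at slow or very fast flow, and twice that mid-channel at intermediate flow. Slow flow nearly catches up within an hour.

Will this chemistry match?

Not necessarily. If iodine buildup causes that shortfall, other reagents could behave differently.

What should the student do?

Run one fifth, one and four times the current flow, in duplicate, for the intended duration. Measure thickness and holes at matching positions. Adopt any flow that wins beyond the duplicate spread, then try longer runs. Otherwise, choose on coverage and reagent use.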